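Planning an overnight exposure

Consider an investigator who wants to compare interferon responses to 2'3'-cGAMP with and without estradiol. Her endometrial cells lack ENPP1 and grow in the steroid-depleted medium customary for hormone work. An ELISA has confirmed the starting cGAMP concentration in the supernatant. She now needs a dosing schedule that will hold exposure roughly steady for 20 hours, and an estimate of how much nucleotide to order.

If her medium is made with charcoal-stripped fetal bovine serum, she should budget for one dose: concentration multiplied by total culture volume. Stripping targets small molecules, yet the product can also lack ordinary serum's cGAMP-hydrolyzing activity. Without cellular ENPP1, most of the dose should persist, and top-ups meant to offset decay would overshoot. She should first wash out any ordinary serum. As support is limited to one commercial product, she should also incubate spiked, cell-free medium for 20 hours and confirm that the final-to-initial concentration ratio is near one.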